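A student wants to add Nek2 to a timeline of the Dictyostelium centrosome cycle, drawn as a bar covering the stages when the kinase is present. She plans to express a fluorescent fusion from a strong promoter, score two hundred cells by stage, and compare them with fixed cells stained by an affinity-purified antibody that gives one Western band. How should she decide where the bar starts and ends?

In Dictyostelium, overexpressed Nek2 and Plk fusions occupy centrosomes throughout the cell cycle, whereas knock-ins are detectable there only around mitosis. A single-band Nek2 antibody can also stain permanently, so agreement between her two tests would not establish native timing. She should insert mNeonGreen at the end of the endogenous coding sequence, add no promoter, and film the cells with a red tubulin marker. A dim signal calls for two tandem Neon copies under the same native promoter. The bar should span the interval of detectable knock-in signal, measured relative to microtubule breakdown.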